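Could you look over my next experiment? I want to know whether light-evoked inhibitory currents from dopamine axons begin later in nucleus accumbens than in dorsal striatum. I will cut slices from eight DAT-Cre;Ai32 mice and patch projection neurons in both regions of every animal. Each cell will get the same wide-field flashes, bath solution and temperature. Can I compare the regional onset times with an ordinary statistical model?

Yes, you can. Latency comparisons for these currents become misleading when some mice get channelrhodopsin from Ai32 and others from a virus, because the Ai32 responses start later. All your animals use Ai32, and stimulation and recording conditions match, so no difference in expression route enters the regional comparison.

Alternate which region you record first, and keep the light power at the slice constant. For every sweep, measure the interval between the beginning of the flash and the beginning of the current, using one onset criterion throughout. Average those intervals within each cell. Also take their standard deviation, which gives you jitter as a separate outcome.

Fit the cell means with region as a fixed effect and mouse as a random effect, since cells from one animal are not independent. You need neither a viral cohort nor a correction to the onset times. Compare the two regions directly, and report the estimated difference with its confidence interval, stating that it was measured in Ai32 mice.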